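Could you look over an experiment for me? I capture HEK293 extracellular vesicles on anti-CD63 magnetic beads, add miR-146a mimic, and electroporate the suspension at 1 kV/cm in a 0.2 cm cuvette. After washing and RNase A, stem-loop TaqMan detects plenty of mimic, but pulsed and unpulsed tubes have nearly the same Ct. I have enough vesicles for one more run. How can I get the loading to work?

Block the beads before adding mimic. They adsorb enough to hide loading, even after washing and RNase A.

Resuspend the washed vesicle-coated beads in half your final volume of electroporation buffer and add poly(A) carrier RNA to 25 µg/mL. After 5 minutes at room temperature, add the remaining buffer and mimic, leaving the carrier in. Check that blocking lowers your unpulsed signal.

Then compare 0, 1 and 3 kV/cm (0, 200 and 600 V), testing buffer alone for arcing first. Expect more loading at 3 kV/cm, although these settings rest on limited evidence.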